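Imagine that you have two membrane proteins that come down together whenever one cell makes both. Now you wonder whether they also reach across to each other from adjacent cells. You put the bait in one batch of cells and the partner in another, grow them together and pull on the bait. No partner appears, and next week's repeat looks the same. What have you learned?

You have learned less than you might think. The bait may need partner beside it, in its own membrane, to catch another copy next door. You took that away, and repeating won't put it back.

So give the bait cells partner too, and give their neighbours a differently tagged version. Pull down the bait and blot for the neighbours' tag. Believe that band only if it beats your controls: no bait, empty neighbours, and separate lysates pooled afterwards. We don't know how common this requirement is, so test it before saying "same cell only".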